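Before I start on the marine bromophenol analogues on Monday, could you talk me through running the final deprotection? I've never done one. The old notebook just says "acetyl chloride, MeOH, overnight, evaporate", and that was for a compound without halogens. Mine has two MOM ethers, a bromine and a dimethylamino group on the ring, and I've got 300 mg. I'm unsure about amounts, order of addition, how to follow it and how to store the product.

I would change the notebook's acetyl chloride to acetyl bromide, so that you generate HBr instead of HCl. Once the phenols are free, your electron-rich ring can lose its bromine in acid, and HCl can put chlorine in its place, giving an impurity that is hard to remove. With HBr, any bromine released can probably go back on. The risk depends on the isomer, and bromine para to an OH and ortho to the dimethylamino group is the particular concern. Try 10 mg first, scaling everything down.

For the full batch, which is about 1 mmol or a little less, dissolve your compound in 10 mL of dry methanol and cool to −60 °C under nitrogen. Add 0.30 mL of acetyl bromide (about 4 mmol) dropwise with stirring, always in that order, as it is exothermic and can spit. Stir cold for 30 minutes, then let it warm to room temperature. This should be enough acid for both ethers and the amine. Avoid chloride salts and electron-rich scavengers. Keep everything in the hood, since acetyl bromide fumes and traces of carcinogenic bromomethyl ethers can form.

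Check the trial hourly at first, expecting about 12 hours, and run the batch overnight if it stays clean. By LC-MS you should see the mono-MOM intermediate at 44 below the starting material, then the product at 88 below, both with the 1:1 bromine doublet. Swapping bromine for chlorine also takes off 44, but gives a 3:1 pair. An ion 78 below the product without a doublet means debromination, so stop and repeat colder. For TLC, shake a drop with bicarbonate solution and ethyl acetate and spot the organic layer, or the salt will sit on the baseline. If it stalls cleanly, add another half portion of acid, made up separately in cold methanol.

When it is done, evaporate at 30 °C or below, co-evaporate twice with methanol, triturate with dry ether and dry under high vacuum. Skip the basic wash and silica, because the free aminophenol oxidises easily. Check by NMR in DMSO-d6 that the MOM signals near 5.2 and 3.4 ppm have gone and the aromatic pattern is right.

Store the hydrobromide under nitrogen in an amber vial at −20 °C, and let it warm before opening. Confirm its bromide content before calculating yields or concentrations.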